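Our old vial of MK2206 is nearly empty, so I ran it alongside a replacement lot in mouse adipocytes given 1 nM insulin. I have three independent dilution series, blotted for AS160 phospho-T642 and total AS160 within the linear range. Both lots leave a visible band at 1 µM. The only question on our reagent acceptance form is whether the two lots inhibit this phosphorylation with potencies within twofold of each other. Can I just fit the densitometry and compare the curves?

AS160 T642 phosphorylation can persist at MK2206 doses that completely stop Glut4 translocation. That matters when someone uses a blot to choose a translocation-blocking dose, which should instead come from surface Glut4 and rescue by Akt2-W80A. The gap is not seen consistently across labs and needs checking locally. Your form asks only about phosphorylation, however, so densitometry is the right measurement.

1. Subtract background and divide each phospho-T642 signal by total AS160.
2. Normalize to the insulin-plus-vehicle lane on the same blot.
3. Fit a four-parameter logistic curve for each lot in each experiment, without forcing the bottom to zero. Check that your doses define both plateaus and that the plateaus agree between lots.
4. Calculate log(new IC50 / old IC50) for each experiment. Find the mean and its confidence interval, then convert back to ratios.
5. Accept the lot if the interval lies between 0.5 and 2. If it crosses either limit, the comparison is inconclusive.

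The band remaining at 1 µM does not undermine this comparison, and no imaging or rescue is needed.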